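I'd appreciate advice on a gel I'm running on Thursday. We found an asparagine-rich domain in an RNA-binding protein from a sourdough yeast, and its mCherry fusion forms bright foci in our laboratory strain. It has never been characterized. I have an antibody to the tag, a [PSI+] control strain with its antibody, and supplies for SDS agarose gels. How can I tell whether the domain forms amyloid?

Divide gently cleared lysate in 1% SDS sample buffer between two tubes. Boil one for about 7 minutes, leave the other unheated, and run them as neighbors. A high-molecular-weight smear from either tube is evidence of amyloid.

Do not make collapse to monomer a condition. A new domain's amyloid may dissolve only partly when boiled, or may stay out of the gel until boiled, so the familiar pattern could miss it. Your [PSI+] control should collapse, confirming sufficient heat. Follow up any smear by staining the foci with thioflavin T.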